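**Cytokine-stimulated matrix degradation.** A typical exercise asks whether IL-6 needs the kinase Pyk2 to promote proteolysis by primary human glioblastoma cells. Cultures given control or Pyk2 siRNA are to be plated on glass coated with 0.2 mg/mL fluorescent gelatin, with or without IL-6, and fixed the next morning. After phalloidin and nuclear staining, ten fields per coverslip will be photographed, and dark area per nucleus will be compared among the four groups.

The pairing of Pyk2 siRNA with IL-6 deserves attention. In some primary human glioblastoma lines, knockdown cells tear the coating with or without this cytokine, and with it the damage can make a comparison uninterpretable. Thresholding adds tears to digestion and can thus disguise an inhibition.

Survey raw gelatin and actin in all four groups for sharply bounded gaps beside bright, gathered material. Replace the coating if a cell-free coverslip is torn. Where cells are responsible, outline tears and folds blind and score several fields per group with and without them, using one threshold and the corresponding nuclei. Record torn area and the fraction of cells omitted. Agreement permits the usual score, with the tears noted.

A student might ask, "Can I trust the masking, and what if it doesn't settle things?"

It has not been validated, and it may omit the most affected cells. Report conflicting scores together and repeat with the metalloprotease inhibitor GM6001. If control digestion stops, exclude persistent gaps. For remaining ambiguity, try shorter incubation or firmer crosslinking throughout, reinspect, and verify that stimulated controls still digest. Failing that, declare the condition unquantifiable.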